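An assay that requires two things cannot say which was missing when it gives no signal. If only one of them is of interest, some true positives will be recorded as failures.

Consider rats recovering from spinal cord damage, timed on a revolving rod. Staying on takes both motor ability and the inclination to use it. Many animals make no attempt, and entering their times as zero makes the group seem more disabled than it is.

Similarly, enzymes that prepare amino acids for peptide assembly are often tested by an isotope exchange that depends on their reaction being reversible. A functional enzyme may appear dead, probably because it works almost entirely in one direction. An assay of the forward reaction can recover it.

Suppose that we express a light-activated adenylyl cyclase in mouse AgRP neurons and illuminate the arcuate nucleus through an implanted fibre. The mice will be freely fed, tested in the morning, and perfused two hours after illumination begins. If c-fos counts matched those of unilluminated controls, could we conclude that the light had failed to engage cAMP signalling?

This count also has two requirements. The cAMP pathway must be engaged, corresponding to the rat's ability or the enzyme's forward reaction, and the neuron must answer by making c-fos. Absence of the second would look like absence of the first, and a useful tool might be abandoned.

The conclusion is therefore unsafe. Gs-DREADDs, which also raise cAMP, can produce phosphorylated CREB (pCREB) in these neurons, and days of feeding, with no detectable c-fos response. It is Gq-DREADDs that induce c-fos, without detectably raising pCREB. The split is unexplained, and a light-driven cyclase may behave differently. Pilot both markers, including illuminated reporter-only mice and a 20-hour fasted group as a positive control for pCREB. If the cyclase raises pCREB, use that difference to validate the tool and calculate sample sizes.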